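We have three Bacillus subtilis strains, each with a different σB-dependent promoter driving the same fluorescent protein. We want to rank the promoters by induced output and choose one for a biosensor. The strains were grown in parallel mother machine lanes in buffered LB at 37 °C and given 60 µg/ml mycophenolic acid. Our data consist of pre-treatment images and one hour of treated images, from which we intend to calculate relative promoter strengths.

The usual approach divides the fluorescence gains at one hour, but this assumes that induction has developed by then. With this treatment it has barely begun.

Let a strain's gain be G(t) = A × f(t), where A is its full output and f is the fraction reached. For two promoters,

G₁/G₂ = (A₁/A₂) × (f₁/f₂).

When both fractions are small, modest differences in onset distort the ratio, and background noise can swamp both gains. When both exceed 0.9, the timing factor lies within about 10% of one.

The stressor sets the wait. CCCP at 40 µM gives a transient response, half-maximal in about 20 minutes. Mycophenolic acid at your dose needs about 190 minutes to reach f = 0.5, and the response persists.

Therefore, repeat the run, imaging every 10 minutes for at least 10 hours after dye-timed arrival. That half-time comes from one setup, so estimate f = (mean − baseline)/(maximum − baseline) for each strain. Choose four to six frames where all three traces are flat and above 0.9. Average them, subtract each lineage's baseline, and rank the strain means.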